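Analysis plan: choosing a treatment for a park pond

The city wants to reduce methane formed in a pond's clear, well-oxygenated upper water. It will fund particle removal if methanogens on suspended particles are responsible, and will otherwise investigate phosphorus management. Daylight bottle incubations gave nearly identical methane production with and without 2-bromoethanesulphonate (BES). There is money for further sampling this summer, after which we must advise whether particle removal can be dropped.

Particle removal cannot be dropped on these rates. Besides inhibiting methanogens, BES can increase methane production in oxygenated water, sometimes by more than tenfold. Writing M for methanogenesis, e for the fraction suppressed and S for other net production induced by BES gives:

control rate − BES rate = eM − S

A zero difference shows only that eM and S are similar. Both could be large. Such cancellation is inferred rather than demonstrated, so we will look for the methanogens ourselves.

1. The deciding measurement will be mcrA and methanogen 16S rRNA, as both genes and transcripts. We will filter whole water, particles included, before and after incubation, prioritizing bottles without BES and establishing detection limits.

2. Incubations will cross BES addition with light and darkness. Sterile filtrate with and without BES will test for chemical production. A further set will receive about 500 µmol photons per square metre per second. Matching increases under strong light and BES would hint at phototrophs, though light also suppresses methane oxidation.

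3. Three bottles per treatment will be sacrificed at each of several times on day one, with oxygen readings. Slope tests will be two-sided, and longer series will use piecewise regression.

4. We will express phnJ, pmoA, DPOR and COR transcripts relative to recA, covering methylphosphonate cleavage, methane oxidation and pigment synthesis. A rise in the last two under BES would warn of responses outside the methanogens.

5. From methane concentrations (C) and carbon isotope values (δ), we will obtain δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial), assuming negligible oxidation. BES-induced methane can look methanogenic, so this cannot decide the matter.

6. We will repeat the work across the summer, applying no standard correction.

We will advise dropping particle removal if sensitive assays consistently find no methanogens. Expression accompanied by a fall under BES keeps the option open, without predicting its benefit. Other outcomes leave the choice unresolved.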